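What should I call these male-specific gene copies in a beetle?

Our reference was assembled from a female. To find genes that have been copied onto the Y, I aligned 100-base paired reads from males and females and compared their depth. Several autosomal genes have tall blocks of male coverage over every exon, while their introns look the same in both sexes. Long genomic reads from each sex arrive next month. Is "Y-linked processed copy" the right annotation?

Best answer: That label goes beyond your evidence. An intronless copy would produce those blocks, but so would a whole gene whose exons stayed conserved while its introns diverged. Short reads from such introns fail to align, leaving male intron depth at the female level. Crisp block edges do not help, because conservation can drop abruptly near splice sites.

1. Divide each beetle's depth by its genome-wide mean. Calculate the male-to-female ratio R separately for exons and introns. For a single-copy diploid parent gene, the exon ratio gives about 2R − 2 extra copies, so R = 2.5 means about three. Check that poor female coverage is not inflating R.

2. While you wait, search for exon-exon junction reads found only in males. Assemble the clipped ends and unmapped mates of exonic reads, and see whether they lead into the next exon or into divergent intron sequence. Clipping by itself fits both structures. These checks follow from the mechanism, but comparing read types is the demonstrated test.

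3. Map the long reads from both sexes with a genomic aligner. Male excess across the whole gene, with far more variants in introns than exons, indicates a complete duplicate. That suggests an older copy with exons under purifying selection, although it does not prove function.

4. Realign candidate long reads, including clipped and unmapped ones, with a splice-aware aligner such as GMAP. Directly joined exons support a retrocopy. Do this even if step 3 shows no excess, since standard NGM-LR or BLASR settings can miss retrocopies. Keep the run separate, because it can leave most ordinary genomic reads unmapped.

5. Make sure the structure accounts for all the alignments and appears in other males.

The evidence for these errors comes from one group of fishes, with no measured frequency or divergence threshold. Until your reads show the structure, write "exons amplified in males, consistent with retrocopies or complete copies with divergent introns."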